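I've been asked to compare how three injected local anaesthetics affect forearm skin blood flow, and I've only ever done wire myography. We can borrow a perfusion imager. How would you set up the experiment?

I'd inject all three drugs intradermally into each volunteer and compare them with saline in a randomised, blinded design. Think of each site as a vessel segment, except that it gets only one concentration and no washout. About twelve volunteers is a reasonable start, with a pilot in three or four to settle timing. You'll need ethics approval, allergy screening, a trained injector and medical cover.

Mark four sites on each volar forearm, at least 4 cm apart, avoiding veins, the wrist and the elbow crease. Give each arm all three drugs and saline, and use untouched skin to track drift. Inject 0.1 mL through a 30 gauge needle to raise a bleb, using coded syringes of adrenaline-free, preservative-free solution. Choose clinically comparable strengths, such as 1% lidocaine and 0.25% bupivacaine. The saline is essential because injection itself raises flow, so a constrictor may simply show less hyperaemia than the control. Saline's flare can cover roughly 3 cm² even without itch, though this may differ in your setup, so measure it in the pilot.

Ask volunteers to avoid caffeine, nicotine and exercise that morning, then rest them for 20 minutes at 22 to 24 °C with their arms supported at heart level. Take two baseline images, then image every two to five minutes for 20 minutes and every ten until an hour. Keep distance, lighting and settings fixed. Test pinprick sensation only afterwards, as it disturbs flow.

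Measure mean perfusion in an identical circle, about 1 cm across, at each site. Subtract baseline and compare areas under the curve in a mixed model, remembering that your n is the number of people.

If your question is more pharmacological than clinical, use three or four dilutions per drug over separate visits, because several local anaesthetics constrict at low concentrations and dilate at higher ones. Resting forearm flow is low, so gentle local warming helps if constriction is your main interest.

Before recruiting, rehearse the imaging on a colleague's arm, steadied with a vacuum cushion. Movement reads as blood flow, especially on speckle imagers.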